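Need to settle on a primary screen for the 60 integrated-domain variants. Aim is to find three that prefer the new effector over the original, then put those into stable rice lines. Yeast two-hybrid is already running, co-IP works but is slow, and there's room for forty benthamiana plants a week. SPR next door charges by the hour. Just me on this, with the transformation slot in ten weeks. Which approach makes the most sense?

I'd use yeast two-hybrid, since it's running and handles all 60 at once.

1. In weeks 1 to 3, test every variant against both effectors and empty vector, including the parental domain. Spot dilutions across a 3-AT series (try 0, 1, 5 and 10 mM) to rank preference. Blot both effectors, because unequal expression can mimic selectivity.
2. In weeks 4 to 6, score the best ten as full-length receptors for cell death in benthamiana, with any partner NLR. Put both effectors and a no-effector control on each leaf to catch autoactivity. Clone a domain-deleted receptor too.
3. In weeks 7 and 8, co-IP the best five while building their rice constructs, leaving two weeks spare. Include the parental and domain-deleted receptors, since the original effector may still come down through the rest of the receptor without activating it. Choose your three by cell death specificity, even if that band persists.

If yeast misses the parent's known interaction, screen directly in benthamiana, twenty variants weekly. Save SPR for the final three's affinities.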